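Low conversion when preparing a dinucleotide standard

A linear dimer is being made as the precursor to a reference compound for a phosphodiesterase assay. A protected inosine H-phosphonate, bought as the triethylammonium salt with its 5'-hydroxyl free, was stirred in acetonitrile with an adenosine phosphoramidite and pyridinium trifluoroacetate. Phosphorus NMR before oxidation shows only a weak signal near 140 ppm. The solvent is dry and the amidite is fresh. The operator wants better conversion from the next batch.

The usual first response is to add more activator or switch to ethylthiotetrazole. Neither helps if the H-phosphonate has not dissolved, and triethylammonium salts can be barely soluble in acetonitrile. Look for haze, powder or gum in the flask.

Give the next batch the normal detritylation treatment, although it has no trityl group, provided its protecting groups tolerate acid.

1. For each mmol, dissolve in 12 mL dichloromethane, then add 10 mmol water and 12 mL of 6% dichloroacetic acid in dichloromethane.
2. After 10 minutes, add 18 mmol pyridine.
3. Concentrate, then evaporate from anhydrous acetonitrile three times. Avoid washes and columns, which could restore the original salt or remove pyridinium dichloroacetate, the probable activator.
4. Verify that the residue dissolves in anhydrous acetonitrile at about 0.4 M. This is the key check.
5. Add 1.3 equivalents of amidite in enough acetonitrile to reach 0.1 M H-phosphonate. Stir for 10 minutes without added activator.

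Support for this remedy is qualitative and limited to one substrate, so repeat the NMR to see whether the 140 ppm signal has grown.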